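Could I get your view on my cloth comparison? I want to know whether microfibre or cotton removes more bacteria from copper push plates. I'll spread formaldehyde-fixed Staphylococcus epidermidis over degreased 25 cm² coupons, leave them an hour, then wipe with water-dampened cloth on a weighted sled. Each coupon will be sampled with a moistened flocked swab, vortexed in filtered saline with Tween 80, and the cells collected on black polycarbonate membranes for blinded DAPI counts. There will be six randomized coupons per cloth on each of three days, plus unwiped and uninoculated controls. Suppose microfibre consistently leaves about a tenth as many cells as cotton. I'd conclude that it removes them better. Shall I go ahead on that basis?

Copper is the first thing to consider, because a cell drying on it meets dissolved ions that damage membranes and DNA. With live bacteria and colony counts, killing could easily pass for removal. Your cells are already dead and cross-linked, however, and you are counting them directly, so survival does not enter the measurement.

Copper might still weaken DAPI staining during the hour's wait, or when the damp cloth rewets the surface. Both groups share the same wait, and the unwiped coupons will show whether exposed cells remain countable. One cloth could leave a wetter film, but that brief extra exposure seems unlikely to make nine in ten fixed cells invisible, especially as they are then diluted into saline and filtered before counting.

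The swab will also miss some cells, and those remaining after a wipe may be the most firmly attached. That could distort absolute removal percentages, but the same metal, swab and detergent are used for both cloths, so I see little reason for a tenfold bias between them. Cotton lint can fluoresce under ultraviolet light, although fibres are usually easy to distinguish from uniform cocci, and your uninoculated controls give you a measure of background. The weighted sled takes care of differences in applied load.

Finally, fixation changes the cell surface, and degreased coupons lack the skin oils found on a working door. These affect how closely the size of the advantage will carry over to everyday cleaning, but both cloths still face the same physical task.

I would go ahead as planned. I am fairly confident that a consistent tenfold difference would mean microfibre removes these cells from copper better under your wiping conditions, with little risk that copper toxicity or sampling produced it.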